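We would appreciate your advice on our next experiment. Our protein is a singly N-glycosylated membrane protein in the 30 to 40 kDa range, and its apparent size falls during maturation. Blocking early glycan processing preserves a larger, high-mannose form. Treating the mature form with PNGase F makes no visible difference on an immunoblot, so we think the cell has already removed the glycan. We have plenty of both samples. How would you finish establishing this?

First find out whether your gel can distinguish one sugar from none. Your unchanged band is inconclusive, because a small loss might be unresolved, and PNGase F does not remove lone GlcNAc stubs or core α1,3-fucosylated glycans.

You can make the necessary standards from your high-mannose sample. Endo H leaves one GlcNAc of 203 Da, and PNGase F leaves no sugar. People often expect these products to overlap, but they can separate visibly at this protein size, since mobility depends on SDS binding, shape and charge as well as mass.

1. Denature the high-mannose material. If it aggregates on boiling, try 1% SDS at room temperature.
2. Prepare untreated, Endo H and PNGase F aliquots. Add nonionic detergent before PNGase F to relieve inhibition by SDS, and take both reactions to completion.
3. Load them consecutively on a well-resolving gel, followed immediately by the mature form. Adjust the amounts until the bands are thin and similarly dark, because a heavy band can conceal the gap.
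4. Look for three heights. Untreated protein should be highest, the Endo H product clearly lower after losing about 1 to 1.7 kDa, and the PNGase F product slightly lower still.
5. Repeat the run to verify that last small step, on which the interpretation depends. If it is absent, this gel cannot establish complete removal.
6. If the step holds, compare the mature band with both standards. Matching the PNGase F product supports your conclusion, while running just above it points to retained sugar.
7. Repeat the mature sample's PNGase F digest under these gel conditions. Any reproducible drop confirms residual N-glycan.

The evidence for resolving one sugar is thin and qualitative, and short gels or diffuse bands may defeat it. PNGase F also changes asparagine to aspartate, which may itself alter migration. To identify any retained sugars, use mass spectrometry or NMR.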